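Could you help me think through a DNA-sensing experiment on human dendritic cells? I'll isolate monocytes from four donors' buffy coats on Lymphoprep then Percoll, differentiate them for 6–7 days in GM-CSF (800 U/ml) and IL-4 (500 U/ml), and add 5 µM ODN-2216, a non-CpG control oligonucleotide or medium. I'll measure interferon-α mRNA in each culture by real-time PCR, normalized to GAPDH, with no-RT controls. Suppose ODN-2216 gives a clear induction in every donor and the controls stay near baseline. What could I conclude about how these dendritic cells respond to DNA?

ODN-2216 is a class A CpG oligonucleotide that acts through TLR9. Human monocyte-derived dendritic cells generally express little TLR9, whereas plasmacytoid dendritic cells respond to this ligand with enormous amounts of interferon-α. That makes me wonder which cells supplied the RNA.

Lymphoprep and Percoll only enrich monocytes, and plasmacytoid cells, roughly 0.2–0.5% of blood mononuclear cells, can come along. Many would die during a week in GM-CSF and IL-4, but against a near-zero baseline, even one survivor per thousand cells could give clear induction. Your controls would not expose this, since plasmacytoid cells also prefer CpG DNA, and all four donors share the same isolation method.

Repeat the stimulation with highly purified CD14-positive monocytes depleted of CD304-positive cells, alongside your current preparation. Intracellular interferon-α staining with CD209, CD123 and CD303 would identify the producers, and ELISA would confirm secretion.

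You could conclude that something in these cultures induces interferon-α mRNA in response to ODN-2216, but you could not yet assign that response to the monocyte-derived dendritic cells.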